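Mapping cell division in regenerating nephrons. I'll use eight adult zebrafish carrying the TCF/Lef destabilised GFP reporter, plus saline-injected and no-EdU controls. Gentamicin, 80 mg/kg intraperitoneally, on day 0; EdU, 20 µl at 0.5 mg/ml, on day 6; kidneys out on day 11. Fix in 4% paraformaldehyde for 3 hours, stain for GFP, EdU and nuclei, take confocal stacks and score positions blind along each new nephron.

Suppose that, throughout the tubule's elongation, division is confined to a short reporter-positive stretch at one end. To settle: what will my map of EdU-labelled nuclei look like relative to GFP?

EdU is incorporated by cells in S phase while it is available, which after a single injection is probably a matter of hours. It then stays in their DNA and passes to their daughters, roughly halving with each division. Destabilised GFP turns over within hours, so it reports recent Wnt activity. My two signals therefore refer to different times: EdU marks the descendants of cells replicating on day 6, and GFP marks cells signalling on day 11.

Would labelled daughters move far enough to matter? Over a few hours they would shift very little, and even after a day the zone might only look somewhat broader. My interval is five days, however, which covers much of a new nephron's growth. If all division occurs in a short stretch at one end, the tubule must be built from cells that leave that stretch. Those leaving soon after the injection will stop dividing, keep their EdU and lose their GFP. Those remaining will keep dividing and dilute their EdU, while adding progressively dimmer cells between themselves and the first group.

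I should therefore expect EdU-labelled nuclei well out along the GFP-negative tubule, brightest in the portion made around day 6 and fading towards the reporter-positive end. The GFP-positive stretch may be weakly labelled or unlabelled, depending on how many divisions have occurred. Tubule made before the injection, and nephrons that began after the EdU cleared, should have little or none. Read as a map of division, this would wrongly suggest that cells proliferate mainly outside the Wnt-active zone.

To locate division, I should collect kidneys about two to four hours after EdU, injecting on day 11 if that is the stage I want. EdU should then lie within the GFP-positive stretch. The present schedule will show where the day 6 cells' descendants ended up, largely outside it.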